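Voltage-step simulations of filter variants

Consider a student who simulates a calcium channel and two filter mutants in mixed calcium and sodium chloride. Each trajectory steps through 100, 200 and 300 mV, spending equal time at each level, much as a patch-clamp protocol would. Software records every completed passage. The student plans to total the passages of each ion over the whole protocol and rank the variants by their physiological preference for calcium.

The totals should be separated by voltage before any ratio is taken. Calcium selectivity depends on bound calcium obstructing sodium, and in simulation a preference of tens to one near 100 mV can disappear by 200 mV. The high steps supply most of the events, so pooling can make a selective pore resemble a damaged mutant.

Calculate each step's effective voltage as V = fELz, the product of charge-scaling factor, input field and box height. Rank variants only at a common value of about 100 mV or less. Extend that level in independent runs, typically to tens of microseconds in total, and tabulate the higher levels separately. At every level, compare sodium conductance and filter occupancy with a calcium-free control. Linear single-salt currents do not demonstrate an intact block. Give counting intervals, since a few sodium passages cannot support a fine ranking.

The threshold is known only roughly and may vary with channel and force field, which makes the controls necessary. The collapse is a property of simulations and is not established for real channels.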